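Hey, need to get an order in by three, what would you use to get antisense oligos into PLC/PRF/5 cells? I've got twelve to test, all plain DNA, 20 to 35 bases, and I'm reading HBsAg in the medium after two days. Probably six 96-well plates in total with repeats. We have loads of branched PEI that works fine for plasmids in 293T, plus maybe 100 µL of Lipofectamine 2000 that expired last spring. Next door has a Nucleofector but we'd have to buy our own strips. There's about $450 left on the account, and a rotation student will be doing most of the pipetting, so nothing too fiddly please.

I'd order fresh Lipofectamine 2000. At 0.3 µL per well, six full plates need about 175 µL, so a 0.3 mL vial covers you and should fit your budget, though check the price with shipping. Skip the branched PEI: complexed with plain oligos, it can lower secreted HBsAg regardless of sequence, by about half at 30 bases or more, so your longer candidates could look like hits. It also needs more optimization and can be toxic, while nucleofection is too costly and fiddly for this many wells.

Use the old Lipofectamine for a practice plate, since it probably still works if refrigerated and never frozen. Try 0.2, 0.3 and 0.4 µL with 30 and 100 nM oligo, and check that your longest scramble leaves HBsAg near untreated levels. If you miss the deadline, the old vial could cover your first few plates too.

Seed about 10,000 to 15,000 cells per well in 100 µL without antibiotics the day before. Dilute oligo and lipid separately in Opti-MEM (order some if needed), combine for 10 to 20 minutes, and add 10 to 20 µL per well. Master mixes and a multichannel will keep it easy for the student. Change the medium after four to six hours, which also clears existing HBsAg, then collect at 48 hours and check viability.

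Include untreated, lipid-only and length-matched scrambled controls on every plate, and score against the scrambles. Plain DNA degrades quickly, so if all twelve look weak, put your next funds toward phosphorothioate gapmers against the best two or three sites.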